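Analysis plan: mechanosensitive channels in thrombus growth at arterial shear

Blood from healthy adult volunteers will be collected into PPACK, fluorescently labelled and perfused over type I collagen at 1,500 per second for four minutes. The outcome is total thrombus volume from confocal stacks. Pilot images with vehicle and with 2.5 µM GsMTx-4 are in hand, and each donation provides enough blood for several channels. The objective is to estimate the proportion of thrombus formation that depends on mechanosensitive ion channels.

The primary contrast will be NF449 plus GsMTx-4 against NF449 alone. At the planned dose, GsMTx-4 lowers calcium responses through the ATP-gated channel P2X1 by about 40%. Ectonucleotidases keep P2X1 functional in whole blood, where it supports roughly a third of thrombus volume. A contrast with vehicle could therefore count lost P2X1 activity as mechanosensitive. Fully blocking P2X1 with NF449 on both sides removes that route.

1. We will verify that 1 µM NF449 abolishes the calcium response to 10 µM α,β-methylene ATP in Fura-2-loaded washed platelets, with external calcium and 0.32 U/mL apyrase to prevent desensitisation. Because the effect sizes above rest on limited evidence, we will also test our GsMTx-4 dose in this assay.

2. Every donation will supply four solvent-matched arms: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and both drugs (NG). GsMTx-4 pretreatment will last thirty seconds.

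3. The primary estimate, calculated within each donor, will be 100 × (1 − NG/N), the percentage of P2X1-blocked volume sensitive to GsMTx-4. An NG volume below N will indicate action beyond P2X1.

4. The secondary estimate will be 100 × (N − NG)/C, which expresses that loss against untreated volume. Both will be reported with their denominators and their spread across donors. Differences from 100 × (1 − G/C) will not be read as pure off-target action, since the pathways can overlap and NF449 leaves less thrombus to inhibit.

5. If N matches C, we will investigate P2X1 desensitisation or antagonist failure before interpreting the estimates.

6. Shear dependence will be checked with collagen-induced aggregation in stirred suspensions, which GsMTx-4 should spare.

The outcome will be described as the P2X1-independent, GsMTx-4-sensitive component. Piezo1 is the leading candidate, but assigning the effect to it would require genetic evidence outside this plan.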